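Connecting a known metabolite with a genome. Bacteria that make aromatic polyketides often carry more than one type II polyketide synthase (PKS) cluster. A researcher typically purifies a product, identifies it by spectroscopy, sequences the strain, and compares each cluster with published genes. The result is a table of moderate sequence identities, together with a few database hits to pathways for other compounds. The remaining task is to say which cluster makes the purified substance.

Let the molecule's unusual features guide the choice. Core PKS genes are conserved across many products and mainly reveal lineage, while published references may be fragments with unproven assignments. The true source can thus trail a rival on every core gene, even when only that rival matches the pathway of a structural relative.

Begin by listing the enzymes that the distinctive decorations require, then locate them across the genome with tblastn, using characterized proteins. For forosamine, query SpnO, SpnN, SpnQ, SpnR and SpnS and look for an adjacent glycosyltransferase. A complete set in one place outweighs scattered weak hits.

The next decision matters most. If that set accompanies a complete minimal PKS (ketosynthase, chain length factor and acyl carrier protein), propose that this cluster makes everything. It is tempting to let the better match keep the backbone, but only a missing function or experimental evidence justifies involving two clusters. Low similarity is no virtue in itself, and near identity across a whole verified cluster remains persuasive. Where candidates share tailoring genes and nothing distinguishes them, call the origin unresolved.

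Support for this reasoning is slender and laboratories have had mixed outcomes, so test it in your strain. Compare every candidate's transcripts or proteins between cultures that do and do not produce. Wake silent clusters by overexpressing SARP family activators in several media beside an empty-vector control. Disrupt the ketosynthase or chain length factor of the cluster that follows production, and confirm that the product vanishes and that complementation restores it. Finally, move the entire cluster into another host, with and without the activator. A blank result need not mean that a partner cluster is missing.

In each assay, also follow mycothiol-derived N-acetylcysteine adducts, which add 163.03 Da to the parent, or 161.01 Da after oxidation. Leave this modification off the initial enzyme list, since the responsible genes may lie outside the cluster.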